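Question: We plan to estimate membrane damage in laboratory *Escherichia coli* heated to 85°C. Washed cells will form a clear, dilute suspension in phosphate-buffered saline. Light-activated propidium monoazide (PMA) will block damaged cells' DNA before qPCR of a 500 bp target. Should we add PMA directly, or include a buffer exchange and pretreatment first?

Model answer: Shading during illumination is unlikely in so clear a suspension.

The method does rely on a chemical passing an envelope, and a covering that stays tight after death would conceal damage. This apparently happens in *Halobacterium*, whose protein S-layer seems to restrict PMA while molar salt weakens it, inflating survival.

These cells, however, are laboratory *E. coli* in roughly 0.15 M salt. They lack that coat, and such heating disrupts both their membranes. These are standard conditions in which PMA is known to work, so pretreatment would only add handling.

Add PMA directly to one portion, incubate for ten minutes in darkness, and illuminate. Compare its amplification with a dye-free portion, alongside the usual live and killed controls.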